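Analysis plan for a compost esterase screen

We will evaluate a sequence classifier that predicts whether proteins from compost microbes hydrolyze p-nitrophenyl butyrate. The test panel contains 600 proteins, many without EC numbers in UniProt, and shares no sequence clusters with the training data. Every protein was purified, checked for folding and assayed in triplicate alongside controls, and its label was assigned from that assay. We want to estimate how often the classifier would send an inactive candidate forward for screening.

Most analysts would begin by dividing the number of flagged negatives by the total number of negatives, and that will be our primary analysis.

This ratio can overstate error when a negative label means only that a database lists no EC number or catalytic activity. Some such proteins are enzymes, however well annotated their entries are, and their other annotations must then be graded before the rate is interpreted. In our panel, every label comes from an assay of the activity being predicted. A missing EC number places no protein in the negative class, so we will not conduct an annotation audit.

The analysis will proceed in six steps.

1. We will freeze the assay labels, the model and the decision threshold before joining predictions to measurements. The threshold will come from validation data alone.
2. We will count true positives (TP), false positives (FP), true negatives (TN) and false negatives (FN). Every flagged protein that was inactive in the assay will count as a false positive, regardless of its name or the model's confidence.
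3. We will calculate the false-positive rate as FP/(FP + TN) and give both the numerator and the denominator.
4. We will calculate recall as TP/(TP + FN) and precision as TP/(TP + FP). We will state the panel's proportion of active proteins, because precision will change in collections where activity is rarer.
5. We will obtain 95% intervals from 2,000 bootstrap resamples of whole sequence clusters, so that close relatives are not treated as independent observations.
6. We will report the substrate concentration, pH, temperature and detection limit that define activity in this screen.

The resulting rate will be read directly as the classifier's error on proteins inactive against this substrate under these conditions, which is the quantity our screening decision requires.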